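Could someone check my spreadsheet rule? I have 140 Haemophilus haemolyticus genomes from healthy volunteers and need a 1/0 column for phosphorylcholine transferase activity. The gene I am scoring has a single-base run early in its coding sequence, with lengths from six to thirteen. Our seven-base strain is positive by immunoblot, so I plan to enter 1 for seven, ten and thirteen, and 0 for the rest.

Keep your zeros, but enter 1 only for seven, provided the gene otherwise matches. Leave ten and thirteen missing, and note their intact frame in a separate column. They encode one and two additional residues, and a lone extra glycine can be enough to inactivate such a transferase. How widely that holds is unknown, so your rule may overcount. Blot several independent isolates of each length next to seven-base and frameshifted controls, checking run length and the presence of the acceptor. Fill in 1 for a consistently positive length and 0 for a consistently negative one.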